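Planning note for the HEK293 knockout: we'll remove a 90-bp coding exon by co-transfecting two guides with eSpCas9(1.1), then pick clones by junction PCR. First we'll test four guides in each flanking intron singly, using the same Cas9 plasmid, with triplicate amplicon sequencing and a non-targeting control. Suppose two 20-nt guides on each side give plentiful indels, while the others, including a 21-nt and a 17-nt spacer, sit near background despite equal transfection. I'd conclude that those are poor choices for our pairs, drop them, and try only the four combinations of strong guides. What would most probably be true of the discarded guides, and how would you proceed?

With equal transfection and triplicate sequencing, delivery and sampling noise are unlikely explanations for the weak guides, and the non-targeting control makes the strong ones credible. Spacer length is more suggestive. eSpCas9(1.1) often tolerates truncated or 5′-extended spacers poorly, so the 17-nt and 21-nt guides might work well with wild-type Cas9. Any weak 20-nt guides could simply have unfavorable sequences or targets. But you screened with the enzyme you'll actually use, so those limitations should carry over to the pairs.

Could a guide be cutting without leaving indels? Precise repair is invisible to amplicon sequencing, as are deletions that remove a primer site. However, a restored site can be cut again until it mutates, and efficient cutting rarely yields only large deletions. I therefore think the discarded guides are very probably poor cutters with this enzyme, and with two strong guides on each side, there is little to gain by rescuing them.

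What a positive junction PCR means deserves more thought. HEK293 cells often carry three or more copies of a locus, so a deletion band can coexist with a retained or inverted exon. Also, 90 is divisible by three, so splicing around an internal exon of that length should preserve the reading frame and may leave a functional protein lacking 30 residues.

I'd drop the weak guides and test the four strong combinations as planned. Before starting, make sure those residues are essential to the protein, since otherwise you need a frameshifting exon for a dependable knockout. When picking clones, require loss of an exon-internal PCR product along with the deletion junction.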